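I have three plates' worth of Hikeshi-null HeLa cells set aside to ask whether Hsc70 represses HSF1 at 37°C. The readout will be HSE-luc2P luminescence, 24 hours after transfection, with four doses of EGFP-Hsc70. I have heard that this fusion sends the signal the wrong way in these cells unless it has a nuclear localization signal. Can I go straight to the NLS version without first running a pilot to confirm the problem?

Yes. Under exactly your conditions, untargeted and export-tagged EGFP-Hsc70 increase the signal, while the NLS version drives it steeply down with dose. Hsc70 needs nuclear access to suppress the reporter. Make the NLS fusion your test construct, with the other two as compartment controls in the same experiment.

The increase might be extra HSF1 activity, or it might be better preservation of luciferase, which is itself an HSP70 client. Collect RNA from parallel wells, and call the result repression when HSPA1A and DNAJB1 transcripts follow the luminescence downward.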